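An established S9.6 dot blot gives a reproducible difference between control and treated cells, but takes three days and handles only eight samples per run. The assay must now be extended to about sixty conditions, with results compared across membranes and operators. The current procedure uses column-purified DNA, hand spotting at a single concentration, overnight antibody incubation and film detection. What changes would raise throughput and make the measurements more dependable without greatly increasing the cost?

I would move to a 96-well vacuum manifold and digital chemiluminescence imaging, borrowing both if possible. Sixty conditions at two loadings in duplicate fit on three membranes with controls.

Keep the column chemistry, in plate format if available, and quantify DNA fluorometrically. Run one dilution series, roughly 25 to 500 ng, to choose two loadings in the linear range. Try S9.6 for two hours at room temperature, which should allow one-day blots, but keep overnight incubation if signal suffers.

Put a dilution series of one aliquoted reference DNA on every membrane, alongside RNase H controls. Normalize to a dsDNA antibody signal or methylene blue, then to that reference. Randomize conditions and spread biological replicates across membranes and operators.

Before scaling up, have two operators reproduce your established difference, with and without RNase III. S9.6 also binds double-stranded RNA, which can survive a kit's RNase A and vary between conditions. If signal drops, digest every sample with RNase III and count only what added RNase H removes. Without a manifold, multichannel spotting works well.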